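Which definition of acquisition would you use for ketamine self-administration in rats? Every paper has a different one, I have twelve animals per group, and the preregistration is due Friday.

I would define acquisition as at least 10 infusions per session, with at least twice as many active as inactive responses, on three consecutive sessions within the first 14. That assumes about 0.5 mg/kg per infusion, FR1 and two-hour sessions. There is no agreed standard, so adjust the infusion floor if your dose or session length differs, keeping it above what saline animals earn in your setup.

With twelve per group, the more important choice is to make acquisition a secondary outcome, because only huge differences in pass rates will be detectable. I would register the following:

- The primary outcome is infusions across sessions, analysed with a mixed model in all patent rats.
- Exclusions are limited to catheter failure, illness and equipment faults, since dropping non-acquirers biases the group comparison.
- The acquisition day is the first of the three qualifying sessions, with non-acquirers censored at the end of training.
- Timeout responses are left out of both counts.
- A sensitivity analysis drops the ratio requirement, because ketamine-induced activity can inflate inactive responding.

If you need a baseline for later drug tests, add a separate stability rule, such as infusions within 20% of their three-session mean. Specify your patency test too, using propofol or methohexital after a session so that you avoid giving extra ketamine.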